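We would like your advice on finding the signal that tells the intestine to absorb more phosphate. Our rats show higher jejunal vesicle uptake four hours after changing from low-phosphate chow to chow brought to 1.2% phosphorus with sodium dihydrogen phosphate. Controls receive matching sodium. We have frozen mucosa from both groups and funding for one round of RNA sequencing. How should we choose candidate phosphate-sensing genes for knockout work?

Hold the sequencing until you know that phosphate drives the response. Your supplement also acidifies the chow, and matching sodium does nothing about that. Genes responding to acid would enter your shortlist looking just like phosphate targets. Moreover, this kind of uptake increase has not been confirmed with pH-matched diets.

First, prepare another high diet, beginning with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram of a 0.1% phosphorus base. Bring it and the low diet to pH 7.2, judged in identically made water slurries.

Next, repeat the switch with low, acidic high and blended high groups. Control sodium, potassium and sampling time, and record phosphorus eaten, urine pH and blood bicarbonate. Assay uptake and bank mucosa from each rat.

If both high diets increase uptake, sequence all three groups and prioritise changes shared by those two. If only the acidic one does, investigate the formulation before making knockouts.

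Either outcome is possible. The case against acidic diets rests on sparse evidence, and laboratories differ, so let your own comparison decide.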